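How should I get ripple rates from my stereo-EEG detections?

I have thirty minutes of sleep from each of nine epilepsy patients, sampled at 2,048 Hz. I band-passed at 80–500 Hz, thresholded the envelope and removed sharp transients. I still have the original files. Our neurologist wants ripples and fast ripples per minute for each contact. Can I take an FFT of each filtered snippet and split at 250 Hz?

Best answer: Go back to the original files. A short burst has a broad spectrum, so strong 70 Hz activity can trip your detector through even a steep filter. It survives transient rejection because it really oscillates, and your filtered FFT would call it a ripple. Something like a fifth of detections may peak below 80 Hz, though evidence for that fraction is limited, so measure yours.

1. Cut one unfiltered second around each detection.
2. Compute a Stockwell transform and read the power spectrum where the filtered envelope is largest.
3. Search 60–500 Hz, handling line noise first if your mains is 60 Hz. Peaks above 500 Hz suggest artifacts.
4. Require a clear trough between 40 Hz and the peak, separating it from slower activity.
5. Report three rates: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. Look for second peaks too.

If a patient's peaks pile up at 60 Hz, lower both floors as line noise permits. Keep the gamma events, which may still mark epileptic tissue.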